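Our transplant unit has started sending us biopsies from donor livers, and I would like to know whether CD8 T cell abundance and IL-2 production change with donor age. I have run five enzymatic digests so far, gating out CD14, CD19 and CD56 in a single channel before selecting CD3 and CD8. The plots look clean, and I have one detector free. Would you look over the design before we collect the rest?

Use that free detector for CD14. Genuine liver CD8 T cells can bear it, seemingly through myeloid contact, and they make more IL-2 than the others. Your gate could remove a few percent of one donor's CD8 cells and over a third of another's, creating or concealing an age trend. Remove CD56 from the dump too, since CD56-positive T cells belong in your total.

Block Fc receptors, then select lymphocytes, strict singlets and live CD45-positive, CD19-negative, CD3-positive, CD8-positive events. In freshly stained cells, use a fluorescence-minus-one tube to find the CD14-positive fraction, f. Make sure these events resemble single T cells in size, CD45 and receptor staining.

With IL-2-positive proportions p among CD14-positive cells and q among the rest, report fp + (1 − f)q, both subsets and unstimulated values. Dumping CD14 understates that total by f(p − q).

Not every lab finds many of these cells, so let your own measurements decide how much this matters. Keep processing consistent, and analyse the first five separately, because their shared channel cannot distinguish the three markers.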